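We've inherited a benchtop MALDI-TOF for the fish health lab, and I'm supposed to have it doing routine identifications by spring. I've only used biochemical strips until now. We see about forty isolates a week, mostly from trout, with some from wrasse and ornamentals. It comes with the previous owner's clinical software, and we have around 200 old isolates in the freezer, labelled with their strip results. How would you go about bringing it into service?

Start with a service, licence transfer and library check, because clinical databases often miss or misname fish pathogens. Ask for software allowing custom entries, and seek spectra from other fish labs, especially for Flavobacterium, Tenacibaculum, Vibrio and atypical Aeromonas salmonicida.

Treat your freezer labels as provisional. Run about 60 representative isolates alongside reference strains, using fresh growth, duplicate spots and 70% formic acid overlays. Calibrate each run. Resolve disagreements by sequencing 16S, or gyrB for Aeromonas and recA for Vibrio. A missing species can score well as its close relative. This varies between libraries, so check yours by sequencing a housekeeping gene from some high scorers in poorly covered genera.

Fill library gaps with sequence-confirmed isolates, collecting about 20 spectra each from full extracts, then validate using different isolates, including each pathogen's closest relatives.

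Run alongside strips for six to eight weeks, aiming for 95% correct identifications. Go live with trout pathogens first, reporting difficult Aeromonas and Vibrio at genus or group level.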